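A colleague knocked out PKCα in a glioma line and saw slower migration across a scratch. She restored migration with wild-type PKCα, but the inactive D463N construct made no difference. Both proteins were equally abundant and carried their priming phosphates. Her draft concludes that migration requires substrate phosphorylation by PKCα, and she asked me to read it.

The conclusion outruns the evidence. Despite normal priming, D463N binds ATP over a thousandfold more weakly than wild type and may lose conformation-dependent functions too. D463H is just as inactive but behaves more like wild type. She should repeat the scratches with both mutants, wild type and empty vector at matched levels, and measure ATP affinities by titration. Rescue by D463H would show that these cells can migrate without PKCα catalysis, whereas two failures would strengthen her claim. Reports from different labs disagree, so she should verify each mutant's regulation in her line.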